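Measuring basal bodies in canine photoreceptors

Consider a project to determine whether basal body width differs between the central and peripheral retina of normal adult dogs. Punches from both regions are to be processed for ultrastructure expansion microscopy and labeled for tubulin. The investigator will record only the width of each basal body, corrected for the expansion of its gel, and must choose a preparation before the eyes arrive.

The structure being measured determines the fixation. When canine outer segment shape is required, the eyecup needs 3 hours in 4% paraformaldehyde and 24 hours in 2% before punching and peeling, because a 15-minute fixation leaves outer segments severely damaged and unevenly swollen after expansion. This project records basal body width alone, and that width is comparable under both schedules. The usual preparation is therefore appropriate. Fix for 15 minutes in 4% paraformaldehyde, expand the punches from both regions identically, and compare their corrected widths.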